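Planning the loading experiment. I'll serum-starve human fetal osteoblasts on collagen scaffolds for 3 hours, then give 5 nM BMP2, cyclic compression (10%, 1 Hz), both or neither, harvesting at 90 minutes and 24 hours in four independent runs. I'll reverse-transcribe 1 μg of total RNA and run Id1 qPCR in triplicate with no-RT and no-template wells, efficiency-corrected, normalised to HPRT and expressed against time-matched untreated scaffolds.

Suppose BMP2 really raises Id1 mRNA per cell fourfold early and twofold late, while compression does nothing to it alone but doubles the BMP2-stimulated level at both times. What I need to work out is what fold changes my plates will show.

The plates should show about the true fold changes. At 90 minutes, I expect untreated scaffolds at 1, compression alone at 1, BMP2 at 4 and the combination at 8. At 24 hours, the corresponding values are 1, 1, 2 and 4.

With efficiency near 100%, each doubling brings Id1 up one cycle earlier relative to HPRT. BMP2 therefore gives a ΔΔCt of about −2 early and −1 late, and the combination gives about −3 and −2. Efficiency correction handles departures from perfect doubling, and HPRT cancels differences in RNA input and cDNA yield.

Could the treatments move HPRT itself? To erase the loading effect, HPRT would have to double in the combined group relative to BMP2 alone. It is a fairly long-lived housekeeping transcript, so that is implausible within 90 minutes, and I have no particular reason to expect such a shift after a day of either treatment. A drift of, say, 20% would turn a twofold effect into roughly 1.7 or 2.5, leaving the conclusion intact. Changes caused by starvation or time in culture are shared with the time-matched controls and divide out.

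I'll average the technical triplicates and analyse the log-transformed ratios with the four runs as replicates. Individual runs will scatter, but the combination should sit about one cycle ahead of BMP2 alone at both harvests.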